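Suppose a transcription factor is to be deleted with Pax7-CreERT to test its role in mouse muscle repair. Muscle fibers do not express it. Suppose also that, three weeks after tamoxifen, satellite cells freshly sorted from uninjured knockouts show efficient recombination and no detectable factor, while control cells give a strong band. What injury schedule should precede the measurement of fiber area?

A regenerated fiber forms when satellite cells activate, divide and fuse, so its size reflects the proteins available during those steps. Cre removes DNA and leaves existing protein in place. The amount present at injury is therefore the sum of two terms:

Protein at injury = protein left in recombined cells + protein in unrecombined cells.

Efficient recombination shrinks the second term but says nothing about the first. Nor is waiting a guarantee, as CaMKII can be detectable in quiescent satellite cells three months after tamoxifen. When protein outlasts efficient deletion and declines only with regeneration, one injury could understate the gene's role, and a preparatory injury becomes worth piloting.

In this case the sum has been measured directly, in uncultured cells from uninjured muscle, and it is below detection. Existing fibers keep their intact gene, but they do not express this factor. An earlier round of repair would have nothing to clear from either compartment.

Injure once at three weeks, and compare day-14 fiber area with identically treated Cre-negative floxed littermates and Cre-only controls.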